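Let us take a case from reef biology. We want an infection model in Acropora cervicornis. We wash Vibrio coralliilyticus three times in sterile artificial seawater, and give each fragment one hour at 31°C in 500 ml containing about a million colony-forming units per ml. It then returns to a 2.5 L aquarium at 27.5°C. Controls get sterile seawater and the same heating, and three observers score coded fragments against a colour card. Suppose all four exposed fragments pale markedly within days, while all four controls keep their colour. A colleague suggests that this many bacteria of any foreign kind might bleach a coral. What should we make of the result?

I start with what the colour card responds to, which is pigment in the tissue. Paling can mean lost symbionts, lost chlorophyll or lost tissue exposing the skeleton, so I would look closely before calling it bleaching specifically. Any of these would be real damage, and the controls show that heating and handling alone did not cause it.

What would I see if these bacteria were harmless? A million cells per ml sounds large, but reef water ordinarily holds roughly a hundred thousand to a million bacteria per ml, and coral mucus often holds more. Cultured cells are larger and more active, yet the whole dose is only roughly 0.1 mg of dry matter. Their respiration might remove a few micromolar oxygen in an hour, against about 200 available. Three washes remove nearly all the spent medium, and only adhering cells and a film of water reach the aquarium. Corals routinely capture and digest bacteria. For sheer load to cause marked paling days later, I would expect to need a much denser or longer exposure, so a harmless strain should leave these fragments looking like the controls.

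I would therefore read this as a working challenge model, in which V. coralliilyticus, a known coral pathogen, causes the paling. Your colleague's explanation is unlikely at this dose. A matched harmless marine isolate would be useful if you later want to claim species specificity, and recovering the Vibrio from affected tissue would document colonisation, but I would go ahead with the model.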